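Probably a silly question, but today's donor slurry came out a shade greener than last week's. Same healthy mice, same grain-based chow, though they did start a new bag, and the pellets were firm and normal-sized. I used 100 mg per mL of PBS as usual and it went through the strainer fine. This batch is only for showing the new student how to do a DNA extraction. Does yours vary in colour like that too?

A slight shift in colour like that is normal, and the new bag of chow is the likeliest reason. Grain-based diets vary between lots, particularly in plant ingredients such as alfalfa, and those pigments pass into the stool. With healthy mice and firm pellets, I'd go ahead and use it.

For the demonstration, spin down 250 to 500 µL, equivalent to 25 to 50 mg of stool, at about 10,000 g for five minutes and take the pellet into bead beating. Mix the slurry just before pipetting, because it settles quickly. The kit's inhibitor removal and wash steps should take out the colour.

Have the student run a PBS blank alongside, since it's a good habit to learn on day one, and freeze a few spare aliquots so they can practise on the same material and compare their yield with yours.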